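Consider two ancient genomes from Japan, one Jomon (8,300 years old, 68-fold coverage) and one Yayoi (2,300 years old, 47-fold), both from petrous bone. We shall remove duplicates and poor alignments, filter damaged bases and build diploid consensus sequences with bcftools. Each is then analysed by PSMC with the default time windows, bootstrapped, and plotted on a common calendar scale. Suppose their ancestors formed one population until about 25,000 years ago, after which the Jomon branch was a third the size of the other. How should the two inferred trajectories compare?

I start from what PSMC was built for: well-covered diploid genomes from living people, with reliable heterozygous calls and a clock starting today. At 47-fold and 68-fold, these genomes should supply the calls. Residual damage could add false heterozygotes and break up long homozygous tracts, but after filtering at this depth, isolated damaged reads should rarely become genotypes. The clocks start at death, so the curves need shifting by 8,300 and 2,300 years, which the common calendar scale provides.

Next I wonder whether there is enough recent information. The Jomon branch had about 16,700 years on its own, or roughly 600 generations. With illustrative effective sizes of 3,000 and 9,000, about 10% of the Jomon genome would coalesce in that time, against about 3% over an equal span in the other branch. Those tracts are roughly a hundred kilobases long or more, so the excess amounts to hundreds of megabases in very many pieces. Sampling noise is unlikely to erase or reverse that.

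The time windows matter more for the shape. The usual pattern merges the youngest intervals into one step spanning very roughly 15,000 to 30,000 years, so most of the separate history falls within a step or two. This can blur the split, dilute the ratio and occasionally produce a spurious peak, which bootstrapping would not expose. Splitting the first window would check any such feature, but the grouping is unlikely to hide so large an excess of recent coalescence.

I expect the trajectories to overlap through their shared past, including the out-of-Africa bottleneck, and then separate at the young end, with Jomon lower than Yayoi. The parting should appear broadly around 20,000 to 35,000 years ago as a coarse step. I would trust its direction, while expecting neither an exact date nor an exactly threefold gap.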